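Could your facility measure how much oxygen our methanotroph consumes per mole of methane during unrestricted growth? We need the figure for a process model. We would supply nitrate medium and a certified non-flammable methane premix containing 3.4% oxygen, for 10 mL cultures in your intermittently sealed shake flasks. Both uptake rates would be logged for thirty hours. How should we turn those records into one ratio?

Mixing methane with oxygen usually raises the question of explosion, but your certified premix settles that. Our attention goes to the small inventory of one reactant. When an inventory both feeds a reaction and drives transport to it, faster consumption weakens transport, and restriction can creep in while the rate is still increasing.

For you, that inventory is headspace oxygen, which drops during each measurement and from cycle to cycle. This probably contributes to the early slowing seen with such gas. The timing matters because, as oxygen becomes limiting, oxygen used per methane can climb from roughly 1.5 towards 2. Averaging everything before the plateau would give your model too high an oxygen requirement.

Expect the oxygen transfer rate to curve gently into its plateau over several hours, with none of the sharp change you would see in air. We will plot its logarithm against time, select only the straight section, and divide oxygen uptake by methane uptake within that interval. We will also plot the ratio itself, which should be steady there. Please send enough medium for additional 5 mL cultures, since these should stay exponential longer and give us more usable readings.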